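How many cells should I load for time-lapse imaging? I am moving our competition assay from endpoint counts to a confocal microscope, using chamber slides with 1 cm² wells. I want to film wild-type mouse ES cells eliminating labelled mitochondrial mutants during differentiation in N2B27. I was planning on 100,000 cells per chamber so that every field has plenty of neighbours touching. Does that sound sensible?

I would load nearer 10,000 of each genotype. Crowding tends to protect these mutants, so you could film many contacts and few deaths. They survive on an amino acid starvation response, and their neighbours can only kill them when there is proline outside the cells to repress it. A full chamber probably uses that proline up.

Exchange a fixed volume of medium with roughly 0.2 mM proline daily, and film across days three and four. Experience differs between labs, so compare chambers of 10,000, 20,000 and 40,000 total cells, with matching monocultures to confirm healthy growth.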